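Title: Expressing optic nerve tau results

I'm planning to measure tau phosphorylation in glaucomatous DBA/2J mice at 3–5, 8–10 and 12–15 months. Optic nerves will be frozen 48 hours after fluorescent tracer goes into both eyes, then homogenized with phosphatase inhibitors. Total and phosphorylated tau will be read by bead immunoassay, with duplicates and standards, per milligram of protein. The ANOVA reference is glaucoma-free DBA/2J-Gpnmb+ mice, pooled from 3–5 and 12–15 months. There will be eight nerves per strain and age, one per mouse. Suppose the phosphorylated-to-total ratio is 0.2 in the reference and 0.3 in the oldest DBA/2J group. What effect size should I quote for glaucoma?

Going from 0.2 to 0.3 is a 50% increase, so the question is how much of that could come from something other than glaucoma.

The obvious candidate is age, since half of your reference mice are young. With equal group sizes, the young and old control means must average 0.2. For ageing to explain the whole difference, they would have to be 0.1 and 0.3, a tripling in healthy nerves. Even halving the difference would require 0.15 and 0.25, a rise of about two thirds. Your young controls are already past the large developmental changes in tau phosphorylation, and the older ones are only middle-aged, so shifts that large are unlikely. As a rough illustration, a 10–20% rise with age would put the old controls at 0.21–0.22 and leave an effect of about 1.4-fold. You will also have eight old control nerves, so this is easy to check.

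Axon loss and gliosis could also matter, because they can lower tau per milligram of protein in diseased nerves. That dilution affects phosphorylated and total tau together and cancels in the ratio, provided both stay within the standard curves. The ratio describes the tau that remains, however, and it can rise even if the absolute amount of phosphorylated tau does not.

I would quote a 1.5-fold, or 50%, higher phosphorylated-to-total tau ratio in 12–15-month DBA/2J nerves than in the pooled glaucoma-free reference, an absolute difference of 0.1. Give its confidence interval and name the phosphorylation site. Show the two control ages separately too, and use the age-matched estimate if they unexpectedly diverge. Report total and phosphorylated tau alongside the ratio, which is an assay index and need not mean that 30% of tau molecules are phosphorylated. A standardized effect such as Cohen's d will have to wait for the between-mouse standard deviations.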